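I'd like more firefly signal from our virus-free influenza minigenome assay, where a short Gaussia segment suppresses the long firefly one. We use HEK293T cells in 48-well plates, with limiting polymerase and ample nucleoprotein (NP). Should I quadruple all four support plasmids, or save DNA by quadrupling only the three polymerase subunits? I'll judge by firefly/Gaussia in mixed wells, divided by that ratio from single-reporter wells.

You want more of one signal, but would judge it against others that the treatment can also move. A quotient then stops tracking the quantity you care about. Immunologists meet this when they degrade an abundant protein and measure one of its fragments on the cell surface. The total amount of the molecule displaying it can rise too, so dividing by that total understates the gain.

Your error would run the other way. If firefly falls in the single-reporter wells, your score can climb, and you could choose the dimmer mix.

Extra polymerase without NP can do just that, lowering raw expression, especially of the long reporter. NP that is ample now probably becomes scarce, though this is unproven. Rescue has been seen only when both rise, so quadruple all four plasmids, holding total DNA constant with empty vector. Run each reporter alone and together, and accept the new mix only if raw firefly in mixed wells exceeds baseline.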